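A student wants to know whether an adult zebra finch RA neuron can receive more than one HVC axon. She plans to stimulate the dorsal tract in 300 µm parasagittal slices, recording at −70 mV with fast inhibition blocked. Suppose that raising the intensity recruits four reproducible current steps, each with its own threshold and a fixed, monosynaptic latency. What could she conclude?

The familiar worry that the extra steps are inhibitory currents is answered by the blocker in the bath.

A subtler issue is that she is counting connections in a fragment of the tissue that held them. Long fibers running obliquely to a section get cut, so such counts tend to fall short. In this pathway, flat parasagittal slices seem to keep fewer inputs than slices from hemispheres tilted about 26°, dorsal side down, probably through just such severing. Her cell may well have had more than four.

That would matter if she wanted the full number, or had found only one. But her question is whether the number can exceed one, and cutting axons cannot create additional inputs. Restoring every lost fiber would only strengthen her answer. She can use the ordinary parasagittal preparation and, given this result, conclude that several HVC axons can converge on one RA neuron.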